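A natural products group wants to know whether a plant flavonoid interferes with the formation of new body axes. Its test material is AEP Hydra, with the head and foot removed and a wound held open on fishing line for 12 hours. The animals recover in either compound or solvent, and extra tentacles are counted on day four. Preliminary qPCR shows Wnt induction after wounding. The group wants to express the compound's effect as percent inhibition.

Start with how a count arises. Let p be the fraction of animals that form any ectopic tentacles, and let k be the mean number among those animals. The mean over all animals is m = p × k, and so:

Percent inhibition = 100 × (1 − m with compound / m with solvent).

This is informative only if p in solvent is well above zero. Prolonged injury helps, but two further conditions must hold.

First, the strain must respond. Basel and 105 do, whereas p for AEP can be essentially zero. An active compound and an inert one would then give the same counts. All three strains induce Wnt genes, so the qPCR cannot estimate p.

Second, inhibition must be removed. Existing organizers suppress ectopic heads, and so does a regenerating oral end, which probably regains its inhibitory ability before an aboral wound can establish a head.

These conditions give the procedure:

1. Choose Basel, or alternatively 105. Evidence for the strain difference is limited and concerns transverse wounds, so check your AEP stock alongside it.
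2. Amputate the head and foot immediately before inserting the line.
3. For lateral heads, impale transversely at mid-column for 12 hours. For aboral heads, thread lengthwise for 12 hours and then cut off the oral half.
4. Include transversely impaled Basel lacking head and foot as the positive control, and impaled intact animals as the negative control.
5. Run a pilot in solvent, and set sample sizes from its response frequency and spread.
6. In the main experiment, let animals recover in flavonoid or matched solvent. Include 5 µM iCRT14, which should lower counts relative to 0.05% DMSO.
7. Count ectopic tentacles per animal four days after injury, keeping the zeros, and calculate each mean.
8. Apply the formula only if the solvent group responds. If it does not while the Basel control does, check the strain and, for aboral wounds, the second cut. That run says nothing about inhibition by the flavonoid.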